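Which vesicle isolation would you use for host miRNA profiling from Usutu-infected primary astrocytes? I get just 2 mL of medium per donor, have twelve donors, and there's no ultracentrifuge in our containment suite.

I'd use a membrane affinity spin column, such as Qiagen's exoRNeasy, on the whole 2 mL. It needs only a benchtop centrifuge, gives consistent recovery across donors and lyses the vesicles on the column, so you lose little material. Expect Usutu virions to come along. That is usually tolerable for small RNA sequencing, but describe the result as vesicle-enriched RNA.

For the run itself:

- Collect for 24 to 48 hours in serum-free medium if the cells tolerate it, or use vesicle-depleted serum. Harvest before much cell death, with a matched mock for each donor.
- Clear at 300 g for 10 minutes and 2,000 g for 15 minutes, then freeze at -80°C in low-binding tubes.
- Mix 1:1 with binding buffer, load in stages if needed, wash and lyse with 700 µL QIAzol. Add spike-ins to the lysate, and confirm that your inactivation procedure is approved before taking it out.
- Elute in about 14 µL. The RNA will probably be below Qubit range, so check it by qPCR for miR-16 or miR-21 and use equal input volumes.
- Use a low-input kit with UMIs, such as QIAseq miRNA, at about 10 million reads per sample. Process each donor's pair together and include donor in the analysis.

The alternatives suit different aims:

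- Heat plus RNase suits your small volumes if you need virion RNA removed, because heat opens flavivirus virions to digestion while surviving vesicles shield their cargo. Add RNase A to cleared medium at 1 U/mL, hold at 56°C for 1 hour and spin at 3,000 g for 15 minutes. Precipitate the supernatant with ExoQuick-TC and lyse the pellet directly. Treat mocks identically. Clearance needs confirming for Usutu and some cargo may be lost, so compare treated and untreated pellets by plaque assay, viral RT-PCR and host miRNA qPCR.
- Size exclusion is better if you need intact vesicles or less free protein, but it dilutes the sample and still retains virions.
- CD9, CD63 and CD81 bead capture separates vesicles from virions without heating, at the cost of lower yield and a narrower population.
- Polymer precipitation alone is the cheap fallback if yields are too low, though it brings down the most non-vesicular miRNA.

Before committing donor samples, take one spare infected and mock pair through to sequencing, alongside 2 mL of unconditioned medium. That blank matters because even depleted serum and some supplements contain miRNAs indistinguishable from human ones.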